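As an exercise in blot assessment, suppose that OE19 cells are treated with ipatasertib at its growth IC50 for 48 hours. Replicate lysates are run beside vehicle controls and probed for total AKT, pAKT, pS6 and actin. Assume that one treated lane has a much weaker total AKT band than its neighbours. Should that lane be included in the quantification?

Troubleshoot the weak lane first, by inspecting its actin band and staining the membrane for uneven transfer. Long ATP-competitive inhibition does lower total AKT signal in some settings, such as gallbladder cancer cells given high-dose capivasertib. In OE19 cells, however, this ipatasertib exposure leaves total AKT unchanged, so the ordinary expectation of matching bands applies. A faint one points to a loading, transfer or sample problem. Leave the lane out, remeasure the lysate's protein concentration, and rerun it beside its vehicle control.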